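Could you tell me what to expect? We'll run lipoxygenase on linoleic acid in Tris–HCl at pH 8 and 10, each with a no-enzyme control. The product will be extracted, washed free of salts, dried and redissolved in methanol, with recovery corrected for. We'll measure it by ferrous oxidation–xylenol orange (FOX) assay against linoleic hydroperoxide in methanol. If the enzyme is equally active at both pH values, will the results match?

Most people would worry about spontaneous oxidation, but your controls let you subtract that.

What caught my eye was one calibration serving two reaction conditions. If different backgrounds reach a detector, they can alter its sensitivity and imitate a difference in amount. FOX does this, for unknown reasons: even with 440 mM perchloric acid in the reagent, hydroperoxide in Tris at pH 10 gives about twice the signal it gives at pH 8. Directly sampled reactions therefore need a curve for each buffer and pH.

However, that requires the buffer to enter the assay, and yours is washed away. Samples and standards all arrive as the same compound in methanol. Use your single curve, subtract the controls and apply the recovery correction as planned. Equal activities should give matching results.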